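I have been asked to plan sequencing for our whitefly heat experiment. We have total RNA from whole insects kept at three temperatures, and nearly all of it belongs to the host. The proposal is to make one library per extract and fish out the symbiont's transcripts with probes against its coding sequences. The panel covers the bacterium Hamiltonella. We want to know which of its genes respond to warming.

Do I need poly(A) selection first? That matters for eukaryotic targets, where rRNA carryover can leave only 20-30% of mapped reads countable, against roughly half after selection. But my only target is a bacterium, and selection would discard most of its messages. I will capture from total RNA as proposed.

For depth, I will divide the desired counts by (target-mapped fraction × 0.9) and add some for duplicates. Capture performance varies among labs, so I will confirm the fractions in the sample with the fewest symbionts, keeping multimappers in.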